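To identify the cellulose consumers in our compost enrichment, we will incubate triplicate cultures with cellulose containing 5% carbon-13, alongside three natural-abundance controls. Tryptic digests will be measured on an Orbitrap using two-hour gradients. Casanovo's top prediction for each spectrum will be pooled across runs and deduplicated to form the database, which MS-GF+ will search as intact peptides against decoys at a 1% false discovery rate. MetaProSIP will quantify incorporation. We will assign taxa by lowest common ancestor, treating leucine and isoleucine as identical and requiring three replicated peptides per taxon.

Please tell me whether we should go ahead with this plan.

The 1% false discovery rate is unlikely to mean what it appears to mean here. Target-decoy estimation assumes that a wrong match is equally likely to hit a target or a decoy. In this database, every target was generated to explain one of the spectra being searched, so even an incorrect Casanovo sequence will usually beat the decoys. MS-GF+ could therefore approve a great many wrong peptides while reporting excellent error control. I am confident of the direction of this bias, though not its size.

The taxonomic rules offer only partial protection. Many wrong sequences will match no organism and drop out, and merging leucine with isoleucine removes one ambiguity. However, the same peptide tends to fragment similarly and attract the same mistake in each replicate. Short or nearly correct sequences can then match an unrelated taxon, and three such matches are plausible in a large, unfiltered pool. Because a misread peptide can carry real label, MetaProSIP would not expose the error.

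The enrichment level is less troubling. Five percent carbon-13 shifts envelopes measurably, and although it weakens the monoisotopic peak, the natural-abundance controls can supply identifications for transfer by mass and retention time. Cross-feeding remains a limit on interpretation, since labelled taxa have assimilated cellulose-derived carbon without necessarily hydrolysing cellulose, but it does not undermine the measurement.

The incubations can go ahead, but the database should not be built from every top prediction. Run a digest of a known microbial mixture with the same instrument method, and use its reference sequences to choose Casanovo score and peptide length cutoffs that give about 1% incorrect sequences. Admit only compost predictions that pass those cutoffs, and report that calibration as the approximate error estimate in place of the decoy figure.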